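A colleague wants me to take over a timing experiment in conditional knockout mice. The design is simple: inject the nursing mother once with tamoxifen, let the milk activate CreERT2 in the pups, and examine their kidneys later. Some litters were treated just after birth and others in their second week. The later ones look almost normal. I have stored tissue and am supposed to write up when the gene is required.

What catches my eye is that the healthy animals got their single milk-borne dose after the first week. They may hardly be knockouts. For a gene such as Pkd1, measured kidney deletion can be a quarter or so with day 2 induction and about a hundredth a week later, far less than growth would explain. The cause is unknown and the evidence is narrow, so I need numbers for our locus at every treatment age. A Rosa26 reporter might not track it.

I will start with Cre-positive flox/+ pups from several litters and count copies inside and outside the floxed region by droplet digital PCR. Dividing their inside/outside ratio by the wild-type ratio, subtracting that from one and multiplying by 200 gives percent deletion.

However, ordinary noise can amount to about five percentage points, and excised DNA that survives as circles makes deletion look smaller. Early and late samples alike therefore need a calibrated assay for the recombined junction. I will size it for 1% or less, collecting at least 100 positives. Only comparable deletion would justify writing about a developmental window.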